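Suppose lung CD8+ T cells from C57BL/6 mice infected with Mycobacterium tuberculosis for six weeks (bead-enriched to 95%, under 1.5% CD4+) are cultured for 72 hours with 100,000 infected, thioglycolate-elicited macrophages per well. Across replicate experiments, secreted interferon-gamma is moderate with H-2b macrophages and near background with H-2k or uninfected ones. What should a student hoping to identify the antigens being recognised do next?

The response needs both infection and the matching haplotype, so I read it as antigen recognition. Could IL-12 and IL-18 from infected macrophages be driving bystander secretion over 72 hours? Infected H-2k macrophages should supply those cytokines too, and those wells are near background, so that is unlikely to explain much.

I also wonder about the remaining CD4+ cells, because H-2k macrophages mismatch class II as well as class I. For every 100,000 T cells, I have fewer than 1,500 CD4+ cells, of which perhaps a few hundred would respond, as a rough estimate. If just a few percent of the 95,000 CD8+ cells respond, they outnumber those roughly tenfold. The contaminants would need to make about ten times more cytokine per cell merely to equal them. They may contribute, but a mainly CD8+ response is likelier, and isolating the responders will remove the ambiguity anyway.

What the bulk measurement cannot tell me is which specificities are responsible. TB10.4 and Mtb32A are obvious candidates, but T cells can expand on antigen cross-presented by dendritic cells without efficiently recognising infected macrophages. I would therefore choose cells by their response to infected targets.

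So I would go ahead with antigen identification. The student should briefly co-culture the lung cells with infected H-2b macrophages, sort CD8+ CD4-negative responders by interferon-gamma capture, and sequence their paired T cell receptors or grow clones. Clones or receptor-transduced reporter cells that respond to infected but not uninfected macrophages can be assigned to Kb or Db using blocking antibodies, then screened against known epitopes and a wider M. tuberculosis peptide library, starting with secreted proteins. Each hit should be confirmed by peptide titration and, ideally, by detecting that peptide on class I molecules from infected macrophages.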